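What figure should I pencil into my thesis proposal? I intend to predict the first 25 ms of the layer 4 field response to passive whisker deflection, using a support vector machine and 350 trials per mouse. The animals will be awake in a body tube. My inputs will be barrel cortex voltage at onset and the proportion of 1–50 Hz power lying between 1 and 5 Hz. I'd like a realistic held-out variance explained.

Part of your answer is set before the classifier sees anything, since you reduce a whole spectrum to one number using limits taken from another brain state. When the informative variation moves outside such limits, the number tracks it poorly, and no later cleverness restores it.

Those limits suit anesthesia, whereas your mice will shift between quiet and active waking, which differ up to roughly 20 Hz. That is the probable reason why the narrow band falls short. As written, expect a little under 20%, and a reader who takes the responses to be less predictable than they are.

You can reasonably hope for a little over 25% by tuning the numerator separately for each recording, although both figures are rough and rest on few animals. Keep 105 of your trials for testing. On the other 245, run five-fold cross-validation over several lower limits beginning at 1 Hz, and upper limits between 5 and at least 40 Hz. A typical choice is about 1–27 Hz, so don't cut the search short. Stay with one layer 4 channel, and promise in the proposal to give test scores for both the conventional and the tuned band.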